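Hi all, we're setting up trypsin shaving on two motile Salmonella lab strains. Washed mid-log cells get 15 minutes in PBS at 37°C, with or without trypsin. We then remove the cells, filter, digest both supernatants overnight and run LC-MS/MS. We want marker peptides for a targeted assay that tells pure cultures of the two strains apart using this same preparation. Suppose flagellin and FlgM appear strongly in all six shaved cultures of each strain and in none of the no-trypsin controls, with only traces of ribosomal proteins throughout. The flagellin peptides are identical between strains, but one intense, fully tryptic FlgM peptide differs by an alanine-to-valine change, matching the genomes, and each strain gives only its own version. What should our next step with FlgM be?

FlgM is a surprising thing to find by shaving, since it works in the cytoplasm as an anti-sigma factor. But motile Salmonella also export it through completed flagellar hooks, so there is an ordinary route to the outside. With only traces of ribosomal proteins, widespread lysis is a poor explanation.

Simple secretion should also put it in the no-trypsin supernatants, which you digested too. Perhaps intact FlgM stays with the cells or sticks to the filter while its peptides pass through, or perhaps trypsin stimulates its release. These are only possibilities, and you shouldn't call it a surface protein on this evidence. Your assay, though, needs only a peptide that appears reliably under this same preparation, and you have that in all twelve shaved cultures.

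Could the sequence difference be false? Alanine to valine adds about 28 daltons, which a chemical modification can mimic. However, a modification would hardly follow the genomes exactly, with each strain giving only its own version. That pattern also argues against carryover. The two peptides may ionize differently, but with pure cultures you are asking which is present, so their responses needn't match.

Now think about the 15 minutes. A much shorter treatment might release too little, while a much longer one could bring lysis and background as the useful signal levels off. Strong signal with little ribosomal protein puts you in a workable range. Growth phase could matter similarly, since flagellar expression changes as cultures age, but you are keeping to mid-log cells. Even then, a weak preparation should lose the signal without turning one variant into the other.

Your next step is to build the targeted assay around this FlgM peptide pair, keeping the preparation unchanged. Use heavy-labeled versions of both peptides to confirm retention times and fragments, and test fresh, blinded cultures, treating any sample with neither peptide as a failed preparation. I am fairly confident it will separate the strains, and you can proceed without working out how FlgM reaches the supernatant.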